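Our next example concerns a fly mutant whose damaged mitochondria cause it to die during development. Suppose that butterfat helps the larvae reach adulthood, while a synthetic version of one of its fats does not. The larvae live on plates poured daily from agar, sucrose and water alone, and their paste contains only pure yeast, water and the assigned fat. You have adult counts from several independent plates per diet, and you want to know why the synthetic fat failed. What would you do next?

Ordinarily you would troubleshoot the supplement, which can mislead when the medium contains nipagin. That preservative can harm mitochondria and may hide a pure compound's benefit even while the natural source works. In that case, you would first feed mutants and healthy flies with and without it. But these plates and this paste contain no preservative, so there is nothing to remove. Go ahead as usual. Verify the fat's purity, try a range of doses and measure uptake. Then test other butterfat components, alone and combined, against unsupplemented controls.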